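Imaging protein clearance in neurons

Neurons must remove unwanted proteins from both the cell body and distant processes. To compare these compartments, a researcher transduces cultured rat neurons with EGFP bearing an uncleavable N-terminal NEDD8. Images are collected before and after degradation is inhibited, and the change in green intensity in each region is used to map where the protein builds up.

Such maps require a linker between NEDD8 and EGFP. Joined without one, the protein can accumulate in mammalian cells almost invisibly. An eight-residue linker can restore emission and retain rapid clearance, although this is not established for neurons.

Before mapping, expose sister cultures to the ubiquitin E1 inhibitor MLN7243 at 10 µM for two to three hours. Image them, then immunoblot for GFP. Subtract untreated values from both measurements and divide added fluorescence by added protein. If a reliably fluorescent, destabilized GFP processed in parallel scores severalfold higher, the linker needs redesigning.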